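Picking yeast colonies after CRISPR is meant to find you an edited clone. If the plasmid repeats its promoter, however, the largest colonies tend to be failures, probably because recombination has removed the machinery that was slowing them. So wherever an intended change is costly, vigour can be a sign of escape.

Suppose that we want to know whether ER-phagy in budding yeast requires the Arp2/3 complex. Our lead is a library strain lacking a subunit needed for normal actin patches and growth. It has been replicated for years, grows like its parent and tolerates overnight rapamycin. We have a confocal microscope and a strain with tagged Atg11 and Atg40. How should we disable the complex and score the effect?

We have a costly change, many generations in which to evade it, and suspicious vigour. The library strain may be our large colony, although it probably escaped through a second mutation while keeping the deletion. It would then promise better survival than we will get, and death would confound our reporter.

Expect the remake to be sick. Fresh end3Δ cells die extensively during 16 hours in rapamycin, unlike a probably suppressed library copy, and other severe actin-patch defects fare badly too. So inhibit acutely, with 250 µM CK-666 for 90 minutes, confirm that it worked, and add 200 ng/mL rapamycin. Even the inhibitor makes overnight treatment unusable, so score Atg11 colocalization with Atg40 at zero and three hours against vehicle.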